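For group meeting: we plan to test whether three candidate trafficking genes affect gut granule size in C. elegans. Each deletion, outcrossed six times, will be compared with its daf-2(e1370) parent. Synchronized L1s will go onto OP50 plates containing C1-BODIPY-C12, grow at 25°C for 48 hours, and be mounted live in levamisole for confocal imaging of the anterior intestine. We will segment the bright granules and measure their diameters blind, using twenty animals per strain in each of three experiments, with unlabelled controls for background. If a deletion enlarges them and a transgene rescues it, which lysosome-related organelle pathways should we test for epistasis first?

Before choosing pathways, we need to consider what animals will be on the plates at 48 hours. The daf-2(e1370) allele is temperature sensitive, and L1s raised at 25°C almost all enter dauer, even with abundant food. We would very likely be imaging dauers or larvae completing that moult. They stop feeding, constrict the intestine and accumulate fat, so dye uptake and organelle size would both change. Extra dye or another day would not restore development. Sharing the daf-2 background does not fully protect us either, because a deletion that alters dauer entry could appear to alter granule size, and a transgene would rescue that too.

We also need to know what the bright objects are. C1-BODIPY-C12 is a fatty acid analogue that can enter both lipid droplets and gut granules, and daf-2 animals store extra fat. Larger droplets could therefore pass for larger lysosome-related organelles. Unlabelled controls measure background but cannot distinguish two labelled compartments.

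Other worries seem smaller. Six outcrosses and rescue deal reasonably with background mutations, levamisole exposure is shared across strains, and blind measurement in three experiments should detect a substantial enlargement, provided we treat granules from one animal as related measurements.

We will grow all strains at 15°C until L4, past the dauer decision, then shift them to 25°C on dye plates for 24 hours and image stage-matched adults. We will also count an object as a gut granule only if it shows the characteristic blue autofluorescence under 405 nm excitation. If enlargement persists and is rescued, we will start with the GLO-1/GLO-3 Rab pathway, followed by AP-3 through apb-3, and then BLOC-1 and HOPS. Partial loss of function should be the most informative, since a glo-1 null leaves essentially no granules to measure.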